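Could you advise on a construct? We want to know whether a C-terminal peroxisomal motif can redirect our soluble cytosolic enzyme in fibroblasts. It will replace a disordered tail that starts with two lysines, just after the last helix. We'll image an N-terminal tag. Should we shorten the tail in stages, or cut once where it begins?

Most people would worry about the tag covering the motif, but yours is at the opposite end.

A subtler question is whether the cut removes a support along with its target, since one part can serve two purposes. Prolines meant to block one shape of a herpes surface protein also eliminate its resting shape, probably because both need the same straight helix.

In membrane proteins, cutting flush can remove basic residues that probably anchor a transmembrane helix, leaving the protein in the endoplasmic reticulum despite a good motif. That requires a helix crossing a membrane. Your enzyme is soluble and never enters that compartment, so its lysines have no such helix to anchor.

Cut once, and compare the truncation with and without the motif against a peroxisomal marker.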